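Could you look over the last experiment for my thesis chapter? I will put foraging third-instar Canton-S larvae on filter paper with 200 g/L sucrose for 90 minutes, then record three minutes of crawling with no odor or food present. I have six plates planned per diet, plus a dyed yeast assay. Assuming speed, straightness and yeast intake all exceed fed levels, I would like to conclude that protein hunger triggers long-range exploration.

That conclusion would credit protein hunger with a change that goes away without protein. Larvae treated this way drink about double the normal amount, and they crawl much like fed larvae after 15 minutes on water. Thirst probably drives the exploration, although protein hunger may contribute.

Reorganize your plates around that recovery.

1. At 90 minutes, divide each sucrose plate between water and fresh 200 g/L sucrose. Use quick, identical rinses, and transfer fed larvae back onto food in the same way.
2. Wait 15 minutes, then make your three-minute recordings of all three groups.
3. With spare larvae taken at 90 minutes, measure water and yeast intake in separate 15-minute dye assays.

Expect the water group to slow. Provided the fresh sucrose group stays fast, that implicates water balance or sugar load, since water also takes the sugar away. Both groups slowing would implicate handling or time, and neither slowing would make a protein rescue worth trying.

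Plan the chapter around two separate claims: the diet raises yeast appetite, and it speeds crawling in a way that likely involves thirst.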